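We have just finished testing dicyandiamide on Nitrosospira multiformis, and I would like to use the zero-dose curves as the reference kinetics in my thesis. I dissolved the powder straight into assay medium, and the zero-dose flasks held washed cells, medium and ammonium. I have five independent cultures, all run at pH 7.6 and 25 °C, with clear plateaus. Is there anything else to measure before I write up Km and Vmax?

You can write up what you have. Fit each zero-dose curve separately, then give mean apparent Km and Vmax with 95% intervals across the five cultures, specifying total ammonium or free ammonia.

I would hesitate had you used DMSO. At 0.1% it can leave growth intact yet lower both values by about 10% to a third, and your species seems more vulnerable than Nitrosomonas europaea. Reports are inconsistent, so run paired curves if you ever adopt that solvent. Your powder went directly into medium, which makes these controls a valid solvent-free reference.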